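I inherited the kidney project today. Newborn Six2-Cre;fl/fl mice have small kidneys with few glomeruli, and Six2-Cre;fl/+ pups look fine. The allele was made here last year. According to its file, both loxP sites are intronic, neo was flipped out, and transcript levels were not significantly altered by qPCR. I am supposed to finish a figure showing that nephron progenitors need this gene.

What separates these groups? Both carry Cre, but only the affected pups lack a wild-type allele throughout the body. If the insertions cripple the gene, I would get these kidneys without any deletion. The file cannot settle that, because introns can hold control elements and a short amplicon says nothing certain about protein. I don't know the odds, but this allele could be nearly null already.

So my priority is fl/fl pups without Cre. I'll intercross Cre-free heterozygotes and look for a quarter homozygotes, turning to embryos if they are scarce at weaning. I'll count their glomeruli alongside age-matched fl/+ pups and both Cre groups. I also need transcript and protein staining on adjacent embryonic sections, while progenitors are still present, using an antibody that ignores paralogs.

If their protein and kidneys are normal, I can keep the claim and map the lineage with a reporter. If they are partly affected, deletion gets credit only for the extra damage. If they match the mutants, my figure describes a constitutive hypomorph, and I cannot say which cells need the gene.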